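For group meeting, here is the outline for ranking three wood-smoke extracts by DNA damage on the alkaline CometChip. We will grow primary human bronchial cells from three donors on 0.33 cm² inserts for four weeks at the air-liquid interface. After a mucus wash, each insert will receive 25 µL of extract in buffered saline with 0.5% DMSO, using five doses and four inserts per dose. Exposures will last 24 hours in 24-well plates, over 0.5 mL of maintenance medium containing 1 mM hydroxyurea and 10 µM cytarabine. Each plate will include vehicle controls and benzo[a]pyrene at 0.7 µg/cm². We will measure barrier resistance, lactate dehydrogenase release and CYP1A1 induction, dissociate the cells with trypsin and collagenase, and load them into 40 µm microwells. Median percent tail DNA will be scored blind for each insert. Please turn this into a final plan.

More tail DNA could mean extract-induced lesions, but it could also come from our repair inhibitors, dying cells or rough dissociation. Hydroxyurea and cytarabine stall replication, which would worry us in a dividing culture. Ours will be mostly quiescent, but the inhibitors also hold open gaps from routine repair. How much inhibitor do we need to reveal adducts without crowding the scale with background? That amount has to be found at the bench, since theory gives no number. The limited experimental evidence from differentiated airway cultures suggests that our planned concentrations tend to damage the vehicle controls, whereas about a quarter as much can still trap repair. Dropping the inhibitors altogether would risk missing bulky adducts.

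Before using any extract, we will titrate downward through 1, 0.5, 0.25, 0.125 and 0 mM hydroxyurea, with cytarabine at one hundredth of each, on vehicle and benzo[a]pyrene inserts. The inhibitor-free vehicle inserts will also show whether dissociation is too rough. We will adopt the pair giving a clear response over controls near 20% tail DNA, probably 0.25 mM with 2.5 µM. We will then follow the outline, ranking dose-response slopes by donor and excluding doses where resistance or lactate dehydrogenase indicates dying cells.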